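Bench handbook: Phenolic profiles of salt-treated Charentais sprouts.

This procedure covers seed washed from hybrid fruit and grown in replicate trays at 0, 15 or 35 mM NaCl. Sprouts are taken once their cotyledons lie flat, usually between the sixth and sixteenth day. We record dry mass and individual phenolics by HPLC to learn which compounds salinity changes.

1. Define early and late windows before sowing, then pick daily, so that assignment is consistent.
2. Dry, weigh and extract each tray's windows separately, because a week's difference in readiness can affect phenolics more than salt does.
3. Fit salt, window and their interaction, because responses may differ. Make tray random, since its samples are related.
4. Report salt effects and mass shares by window, because extra late tissue can mimic a response.
5. Compare windows in each new lot, since the evidence is sparse. Merge them only if composition and responses match.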